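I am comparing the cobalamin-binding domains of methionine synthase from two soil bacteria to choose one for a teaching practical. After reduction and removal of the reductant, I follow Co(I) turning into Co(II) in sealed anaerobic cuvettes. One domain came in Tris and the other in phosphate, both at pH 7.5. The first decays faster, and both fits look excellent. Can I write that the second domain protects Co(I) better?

**Best answer:** You cannot say that yet, because protein and buffer changed together. In CarH, another B12 protein, Co(I) decays faster in Tris than in phosphate, and a good fit gives no warning. Whether your domains share that behaviour needs testing. Exchange both thoroughly into 50 mM sodium phosphate and 100 mM NaCl at pH 7.5, and measure both in Tris too. Match pH, ionic strength, temperature, degassing and reduction. Compare half-lives, ln(2)/k, only within one buffer, and use whichever buffer preserves Co(I) longer for the practical.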